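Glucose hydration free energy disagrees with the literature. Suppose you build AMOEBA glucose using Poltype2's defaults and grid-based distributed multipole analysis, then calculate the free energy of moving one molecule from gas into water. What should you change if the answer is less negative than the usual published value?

Most people first extend the sampling, but the gap survives convergence. Poltype2 scales hydroxyl oxygen quadrupoles to 0.7, leaving this model roughly 4–5 kcal/mol short of the customary, though uncertain, −25.5. Restore their full gas-phase values and rerun β-glucose with nothing else changed. Retain 0.7 only if it already gives about −25, or if 1.0 overshoots by several kcal/mol. Full quadrupoles worsen diffusion in concentrated solutions, so compare with measured diffusion above 0.5 mol/kg. If the rerun lands near −26, adopt 1.0 for dilute work.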